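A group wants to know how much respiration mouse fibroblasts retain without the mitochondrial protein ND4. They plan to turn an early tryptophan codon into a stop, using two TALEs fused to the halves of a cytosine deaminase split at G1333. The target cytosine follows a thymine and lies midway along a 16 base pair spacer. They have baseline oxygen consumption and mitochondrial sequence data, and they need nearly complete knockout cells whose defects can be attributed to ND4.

Respiration reports ND4 loss only if editing is extensive and specific. The reassembled deaminase favours one strand, probably because of how it faces the helix, so arbitrary assembly can leave many genomes intact. Tryptophan stops require editing the noncoding strand, here the heavy strand. G1333-C belongs opposite the target, so fuse it to the light-strand TALE and G1333-N to the heavy-strand TALE. Evidence is limited, so check the reverse too. Abundant editor also mutates other positions. If these exceed untreated levels substantially, reduce expression with a 3′ hammerhead ribozyme, T2A linkage or both, then recheck knockout levels.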